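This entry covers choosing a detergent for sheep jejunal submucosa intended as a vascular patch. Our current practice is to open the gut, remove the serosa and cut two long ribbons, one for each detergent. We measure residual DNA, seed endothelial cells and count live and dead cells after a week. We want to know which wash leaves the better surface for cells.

Each count arises from a detergent acting on one particular side of the gut, so it reflects both. In pigs, smooth and wrinkled submucosa lie side by side, and a lengthwise cut can separate them. Week-old endothelial cultures can be roughly 40 percentage points more viable on smooth tissue, enough to reverse a detergent ranking. That evidence is limited, and sheep need their own check.

1. Photograph each sheet and mark any smooth and wrinkled regions, because matching DNA, collagen and histology cannot establish equivalence.
2. Separate the regions, recording thickness and native DNA to support your labels. If none are visible, track the two sides.
3. Randomize pieces of each region to both detergents, so that neither receives better starting material.
4. Culture for at least seven days, since early rankings can flip.
5. Calculate A minus B within each sheep and region. Report means with confidence intervals across sheep, which are the independent replicates.
6. Compare regions under one detergent to learn whether they matter in sheep. Pool only if their detergent differences agree.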